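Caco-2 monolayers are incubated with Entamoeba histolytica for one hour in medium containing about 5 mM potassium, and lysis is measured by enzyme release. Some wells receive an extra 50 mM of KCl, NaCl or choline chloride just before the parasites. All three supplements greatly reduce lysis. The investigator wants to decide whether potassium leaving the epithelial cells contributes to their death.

Start by allowing every salt to protect, each with its own half-inhibitory concentration I. After subtracting salt-matched background and setting unsupplemented killing to 100, model killing at added cation concentration c as

y = B + (100 − B)/(1 + (c/I)^h),

with floor B and slope h. For simplicity, take B = 0 and h = 1. Writing K for potassium's I and N for a control's, the gap between their readings is

Δ = 100c(N − K)/[(c + N)(c + K)].

As c outgrows both constants, Δ approaches zero even when N is several times K. Similar readings at 50 mM therefore cannot exclude selectivity. Differentiating puts the largest gap at c = √(NK), the best follow-up dose.

Selectivity resides in N/K, and estimating it requires doses bracketing both midpoints. Hence, titrate every salt twofold from about 1.5 to 50 mM, fit I, B and h, and check whether each ratio's confidence interval lies above one. If potassium is responsible, potassium sulfate at half the molarity should also reproduce the KCl curve.

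Nothing in these equations identifies which organism responds. That requires silencing host channels and showing that potassium loss precedes lysis.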